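Dendritic cells treated with chloroquine can lose some of the MHC-I molecules that display antigen, yet still stimulate T cells normally when handed ready-made peptide. The peptide is probably so plentiful that the remaining molecules suffice.

Honeybees trained on an odour blend may extend the proboscis equally often to every component. Unequal learning emerges when the odours are diluted, probably because a strong smell triggers even a faint memory.

In both cases, a forceful test makes a weakened system look whole.

**Exercise**

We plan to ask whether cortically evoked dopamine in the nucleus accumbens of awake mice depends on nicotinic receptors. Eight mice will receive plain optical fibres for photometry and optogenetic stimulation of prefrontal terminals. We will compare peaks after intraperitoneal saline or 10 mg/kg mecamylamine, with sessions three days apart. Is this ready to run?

**Solution**

The plan sets an intense input against an intervention that may be incomplete. Whenever a fraction of normal activity can produce the full output, losses are underestimated. The light corresponds to the plentiful peptide or strong smell, and unblocked receptors to the remaining MHC-I or faint memory. Receptors that matter could be declared unnecessary.

In dorsomedial striatum, this injection can leave optogenetically evoked dopamine intact while more than halving visual responses. Local infusion removes about 60% of the same optogenetic response. Saturation is only a possible explanation, so the bees' remedy of a weaker stimulus may not transfer.

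In accumbens, suspect the same false negative and check by local delivery. Replace the plain fibres with optofluid cannulas, which include a drug channel. Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for ten minutes, and repeat. Compare the percentage remaining with that after saline infusion in each mouse.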